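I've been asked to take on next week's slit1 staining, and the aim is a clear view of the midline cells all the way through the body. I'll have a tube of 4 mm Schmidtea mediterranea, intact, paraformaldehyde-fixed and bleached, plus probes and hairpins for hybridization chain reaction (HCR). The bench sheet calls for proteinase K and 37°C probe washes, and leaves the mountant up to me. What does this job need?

The mountant could cost me everything, since Scale S4 kills HCR signal in little bleached Schmidtea like mine. I'll use Fluoromount-G. Following the sheet would also throw away about two-thirds of my slit1 signal at the washes, so I'll do those at 23°C, four times for half an hour, and keep hybridization at 37°C. For the interior, I want the DEEP-Clear S1 depigmentation solution, which gives stronger, more even deep staining than digestion in these worms. I'm crossing out proteinase K and writing in S1, 30 minutes at 37°C.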